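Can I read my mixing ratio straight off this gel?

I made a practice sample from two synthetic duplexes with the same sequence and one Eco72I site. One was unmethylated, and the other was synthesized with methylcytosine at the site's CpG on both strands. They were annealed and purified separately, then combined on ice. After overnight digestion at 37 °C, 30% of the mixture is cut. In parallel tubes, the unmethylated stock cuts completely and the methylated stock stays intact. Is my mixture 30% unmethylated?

A hasty correction for hemimethylation would give you a range of 30% to 60% incompletely methylated DNA, which is needlessly wide here. That correction matters when sites may carry a methyl group on only one strand. Eco72I can cut very roughly half of those molecules overnight, putting them in both bands.

Your duplexes were annealed separately and mixed cold, so each is methylated on both strands or neither. Your controls show that the digest separates those two forms. Read the cut fraction directly and report about 30% unmethylated.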